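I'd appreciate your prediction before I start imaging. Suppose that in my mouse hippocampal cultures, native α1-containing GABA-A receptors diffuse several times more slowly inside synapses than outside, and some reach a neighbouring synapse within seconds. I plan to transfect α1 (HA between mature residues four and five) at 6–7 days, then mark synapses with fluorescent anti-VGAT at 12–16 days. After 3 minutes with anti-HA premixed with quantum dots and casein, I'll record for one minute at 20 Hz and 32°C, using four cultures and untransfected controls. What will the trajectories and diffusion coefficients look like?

Let me think about whether the labelled receptors will behave like native ones. The HA tag sits at the exposed N-terminus, away from the GABA site, and α1 needs endogenous partners to reach the surface, so you should be tracking assembled receptors. Could the quantum dot distort things? Its bulk may hinder entry into the cleft somewhat, but membrane drag and scaffold binding dominate the motion, so a several-fold difference should survive. Brief labelling with casein should keep the dots sparse, and untransfected cultures should be nearly blank.

As for timing, at roughly 0.1 µm²/s a receptor covers 1–2 µm in about 3–10 seconds, which fits comfortably within your 1,200 frames.

So I expect wandering extrasynaptic tracks, with rough median coefficients of 0.05–0.1 µm²/s, and compact tracks on VGAT puncta, at around 0.01–0.03 µm²/s, with mean squared displacements that plateau. The distributions will be broad and overlapping, but the synaptic median should be several times lower, and a minority of receptors will leave one synapse and reach a neighbour within seconds.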